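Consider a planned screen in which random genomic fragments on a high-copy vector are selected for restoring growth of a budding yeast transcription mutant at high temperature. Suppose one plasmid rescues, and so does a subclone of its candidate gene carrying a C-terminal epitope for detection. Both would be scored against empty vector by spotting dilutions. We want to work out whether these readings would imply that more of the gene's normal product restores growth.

Begin with how the plasmids arise. Fragment ends need not respect gene boundaries. When a fragment loses a stop codon, translation continues into the vector until it meets another. The library plasmid then supplies both extra copies and a changed C-terminus. The tagged subclone also supplies extra copies and a changed C-terminus.

Crediting copy number alone thus assumes that the changed ends are irrelevant. That assumption fails for Sgv1 in H3K36R yeast on caffeine, so it needs checking here.

Two steps follow. First, sequence both junctions and translate any frame entering the vector to its first stop, which identifies the protein actually selected. Second, supply extra copies without changing the end. Put the full-length, untagged gene, with native promoter and 3′ UTR, in the same vector, and spot it beside empty vector and both rescuing plasmids.

Failure would not yet implicate the terminus, because insert boundaries and 3′ UTRs also differ. That inference requires rescue by both a rebuilt library variant and a full-length version with an unrelated tail, with promoter and 3′ UTR fixed. We therefore conclude ordinary dosage suppression only when the untagged gene rescues comparably.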